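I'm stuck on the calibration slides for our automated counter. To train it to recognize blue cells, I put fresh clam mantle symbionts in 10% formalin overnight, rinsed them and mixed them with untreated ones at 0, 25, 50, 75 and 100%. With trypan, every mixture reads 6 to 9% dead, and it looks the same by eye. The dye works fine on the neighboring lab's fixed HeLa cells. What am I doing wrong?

Your formalin-treated cells are probably dead but still excluding the dye. Unlike HeLa cells, symbionts fixed alive in 10% formalin can keep trypan blue out during brief staining, while those that died beforehand take it up. The constant 6 to 9% is then just the background of cells already dead in your preparation. Since your eyes agree, the counter isn't at fault.

Make the dead stock with heat instead. Start with fresh symbionts in seawater at 80°C for 10 minutes, cool them, and stain 1:1 with 0.4% trypan blue for five minutes. Check this stock alone before making mixtures, looking for at least 95% blue cells with intact outlines. If too few stain, heat for longer or try several freeze-thaw cycles. A further fallback is 70% ethanol for 15 to 30 minutes followed by rinsing, but it extracts pigment, making the cells less realistic for training.

Recount both stocks and match their concentrations before mixing, because killing and rinsing lose cells. Allow for the background too: with 8% dead in the untreated stock and 100% in the killed one, your series should read 8, 31, 54, 77 and 100%.

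Finally, check the trained counter against hand counts of a naturally stressed sample, whose cells may be a subtler blue. If your real samples will be in formalin, fix both the healthy and heat-killed stocks the same way, so that you calibrate for cells dead at fixation. The difference may not survive long storage, so confirm that the mixtures still read correctly after your usual storage time.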